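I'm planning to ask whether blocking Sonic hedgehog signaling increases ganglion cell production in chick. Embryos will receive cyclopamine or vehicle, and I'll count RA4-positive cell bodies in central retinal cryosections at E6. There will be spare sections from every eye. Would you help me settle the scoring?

Use the spares for a different stain. At E6, central RA4 labeling includes precursors of every neuronal class and misses most ganglion cell bodies. Neither shape nor location sorts them out, so describe those totals as mixed precursors and young neurons.

The first thing to try for ganglion cells is Islet1 (1:50) with Prox1 (1:5,000), in eyes matched by Hamburger–Hamilton stage and retinal position. Add choline acetyltransferase, because early cholinergic amacrine cells also express Islet1. Score the cells that have Islet1 and lack both other markers.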